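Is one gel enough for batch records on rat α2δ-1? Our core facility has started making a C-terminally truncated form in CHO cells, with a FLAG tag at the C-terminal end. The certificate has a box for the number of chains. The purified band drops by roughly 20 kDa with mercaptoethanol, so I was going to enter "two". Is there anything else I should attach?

That drop cannot count chains. Truncated human α2δ-1 from HEK293 cells shows a similar one while mostly uncleaved, so neither its direction nor its size proves that δ has left. Rat protein from CHO cells needs checking separately.

Attach an anti-FLAG blot and intact masses, each obtained with and without thorough reduction. Enter "mostly one" if the reduced large band keeps FLAG and the measured masses match. Enter "mostly two" if FLAG moves to a small band and the main species becomes lighter by your δ segment plus its glycans.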